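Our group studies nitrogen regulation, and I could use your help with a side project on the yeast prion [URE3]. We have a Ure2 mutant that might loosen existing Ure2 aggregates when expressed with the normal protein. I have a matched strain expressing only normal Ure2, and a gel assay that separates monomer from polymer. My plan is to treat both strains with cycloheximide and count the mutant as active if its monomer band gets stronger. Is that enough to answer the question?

That criterion could miss an active mutant. If Ure2 aggregates keep binding monomer after synthesis ends, the control band will fade, and added release may only prevent the fading.

Measure soluble after / soluble before in replicate cultures, using the wild-type ratio as your benchmark in place of 1. Require both a significantly higher mutant ratio and a return of the decline when 3 mM guanidine hydrochloride inhibits Hsp104.

This reasoning rests on one Sup35 mutant and a kinetic model, so first measure your own baseline and guanidine response in wild-type [URE3] cells.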